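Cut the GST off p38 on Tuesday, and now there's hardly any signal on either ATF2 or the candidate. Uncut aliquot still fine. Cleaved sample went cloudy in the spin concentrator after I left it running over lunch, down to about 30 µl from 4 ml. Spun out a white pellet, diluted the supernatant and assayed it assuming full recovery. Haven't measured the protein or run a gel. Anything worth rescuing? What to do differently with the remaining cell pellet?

Possibly a little, but most of your p38 was probably in that white pellet. You concentrated it about 130-fold, so it likely precipitated and your assay got far less enzyme than you assumed.

Do a Bradford on the supernatant and run it on a gel beside the uncut aliquot and the precipitate, if you kept it. If there is intact p38 at about 40 kDa, spin hard and repeat the ATF2 assay at equal molar amounts. Normal activity means the remainder is usable. Smaller fragments, apart from GST at 26 kDa, suggest overdigestion, so use less protease. If it is intact but inactive, suspect soluble aggregates or, less likely, dephosphorylation, which a phospho-p38 blot will reveal. The precipitate isn't worth refolding.

For the remaining cells, cleave half the prep and mock-treat the rest. You can test the candidate with your uncut aliquot now, including a GST-only control, but a GST fusion can sometimes phosphorylate a substrate that the untagged kinase doesn't. That may not apply to p38, so check by comparing both halves on both substrates. If only the candidate signal disappears after cleavage, don't credit it to p38 itself.

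To remove the tag, cleave on the beads overnight at 4 °C in a small volume, which may avoid concentrating altogether. Use 50 mM Tris pH 7.5, 150 mM NaCl, 1 mM DTT and 10% glycerol. If you do concentrate, spin for five to ten minutes at a time, mix between spins and stop around 1 to 2 mg/ml. Check protein and activity after each step, then snap-freeze single-use aliquots.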